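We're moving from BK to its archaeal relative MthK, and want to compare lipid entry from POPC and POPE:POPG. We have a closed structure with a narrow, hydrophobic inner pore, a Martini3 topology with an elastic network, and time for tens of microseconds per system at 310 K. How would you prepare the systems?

You'll be measuring entry into a space whose contents may depend on motions that your model suppresses. If a cavity can't adjust its walls, it may retain solvent that it would otherwise expel, making it less inviting to anything oily.

Calcium-free BK can stay wet in Martini3 although it usually dries atomistically, possibly because of the network. For MthK this is only a suspicion, but you could underestimate entry and report a lipid preference that a dry pore lacks.

Since hydration may govern both occupancy and the composition effect, build each membrane twice. Solvate one normally. In the other, delete the cavity water and add a spherical restraint that repels water alone, tuning its radius and stiffness in short MthK runs. Give both weak backbone restraints, about 1 kJ/mol/nm², and report their composition differences separately. To judge which represents closed MthK, multiply the pore's water bead count by four and compare it with an atomistic run.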